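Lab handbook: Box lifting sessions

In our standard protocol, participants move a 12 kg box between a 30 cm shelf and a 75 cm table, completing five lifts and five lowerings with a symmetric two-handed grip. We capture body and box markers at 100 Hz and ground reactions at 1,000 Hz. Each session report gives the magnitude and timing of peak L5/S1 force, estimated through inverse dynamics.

1. Use six-axis instrumented handles whenever available. Calculating hand forces from mass assigns the participant weight that the furniture still supports, which tends to raise spinal peaks by up to about a quarter and displace them towards pickup or placement.

2. Convert handle forces, moments and application points to the lab frame using the box markers. Apply them throughout, omitting box mass to avoid double counting.

3. Without handles, use F = −(m/2)(a − g) per hand, where m is box mass, a its acceleration and g the gravity vector. Identify handling from box height and flag the first-quarter and last-quarter peaks separately, because those quarters contain the transfers.

4. Inspect the vertical pelvis residual, which exposes unbalanced force. Keep its maximum below 5% of peak net external force and its RMS below 5% of RMS net external force. Distrust loads at spikes even when RMS passes, since averaging hides short errors.

5. Report flagged peaks as provisional and more likely high than low. Never substitute mid-phase values, which may miss the maximum.

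6. Compare measured and calculated inputs on our rig before drawing safety conclusions, because results elsewhere are inconsistent.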